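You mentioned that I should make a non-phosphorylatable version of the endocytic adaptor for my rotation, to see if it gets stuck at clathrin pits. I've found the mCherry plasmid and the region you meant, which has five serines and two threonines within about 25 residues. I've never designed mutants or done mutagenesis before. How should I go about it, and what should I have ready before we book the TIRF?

Change all seven residues to alanine in one construct, since neighbouring sites can compensate for each other. Alongside it, make two or three partial mutants covering the likeliest sites (mapped, conserved or matching the kinase consensus), or each half and the middle if none stand out. If this region also helps binding, seven alanines might loosen the adaptor and hide a release defect, so image them all.

Order synthetic fragments carrying the changes, with 25 to 30 bp vector overlaps, insert them by Gibson assembly, and sequence each whole plasmid. Have a labmate check the design and reading frame before ordering, and allow two to three weeks. Buying the finished constructs is easier if funds allow.

Before booking, have matched wild-type mCherry plasmid, cells with a green clathrin or AP-2 marker, and #1.5 glass-bottom dishes. Confirm full-length expression by blot, and find a DNA dose giving dim puncta, because overexpression alone can stall pits. Keep siRNA against the endogenous UTR ready in case native adaptor masks the effect.

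Plan to compare pit lifetimes at 37°C, imaging every two seconds for ten minutes.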